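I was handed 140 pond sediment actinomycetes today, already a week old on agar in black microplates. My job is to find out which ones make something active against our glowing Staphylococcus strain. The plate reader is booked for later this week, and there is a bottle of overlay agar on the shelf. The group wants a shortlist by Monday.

Each number will be all the light from one well, including its edge. If I use that agar, a poorly diffusing antibiotic could clear the middle yet leave a shining ring, and I would discard a real producer. I'll suspend the reporter in broth instead, adding 100 µL per well, and read at 24 and 48 hours. Mere competitors can dim it too, so I'll shortlist only wells that reach background, meaning no higher than the reporter-free blank mean plus four standard deviations. A known hydrophobic-antibiotic producer will show me whether this works here.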